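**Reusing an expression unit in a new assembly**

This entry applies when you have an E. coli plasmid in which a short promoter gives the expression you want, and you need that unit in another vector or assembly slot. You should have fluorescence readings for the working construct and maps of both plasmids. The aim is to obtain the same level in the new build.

1. Keep the junction upstream of the promoter if possible. Polymerase contacts this DNA, so changing the four-base scar can shift expression more than tenfold.
2. Otherwise, measure a reporter behind each planned junction, because promoters respond differently.
3. If expression is inadequate, insert 36 random bases between scar and promoter in the worst context. Spacers designed to be neutral are unreliable.
4. Screen about two 96-well plates for clones matching the original level, then retest and sequence them.
5. Verify the final construct, because polymerase can reach beyond the spacer.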